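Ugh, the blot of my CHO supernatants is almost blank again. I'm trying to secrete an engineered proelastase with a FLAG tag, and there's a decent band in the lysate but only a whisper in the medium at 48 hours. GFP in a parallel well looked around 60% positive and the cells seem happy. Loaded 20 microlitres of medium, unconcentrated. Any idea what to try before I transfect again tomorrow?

My best bet is that the protein is folding poorly and being held in the ER, although 20 µL of neat medium can easily miss modest secretion. Your transfection sounds fine.

Today, TCA-precipitate or FLAG-capture 1 mL of medium (use beads if it contains serum) and blot it beside a known fraction of the lysate. The medium is so much more dilute that a whisper may be a respectable share of the total. If so, just harvest at day four or five and concentrate.

If it really is mostly inside, consider these in order:

- The engineering may have upset folding. Check for a shortened propeptide or stranded cysteine, since some proelastases have a disulfide tethering the propeptide. Try half the expression plasmid and 31 to 32°C from the day after transfection.
- The signal peptide may be poorly cleaved. Run the actual construct through SignalP, and restore the native junction or use an antibody leader if it looks doubtful.

Tag loss can also mimic poor secretion, as activation removes an N-terminal FLAG. An elastase antibody would reveal that.

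Tomorrow, compare both DNA doses at both temperatures, with the unmodified proelastase alongside if you have it. If only the parent secretes, rebuild with its propeptide restored and your changes added singly. If neither does, try 293 cells.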